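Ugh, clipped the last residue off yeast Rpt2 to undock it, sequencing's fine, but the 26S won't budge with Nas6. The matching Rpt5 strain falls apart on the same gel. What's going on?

Your strain is probably fine, but losing one residue likely hasn't fully undocked the Rpt2 tail. The tails aren't equivalent. That clip is enough for Rpt3 and Rpt5, while Rpt2 can keep some grip, possibly through the tyrosine of its HbYX motif. Assuming the Rpt5 strain falls apart only when you add Nas6, it also shows that your protein and assay work.

I'd delete the whole three-residue motif. The strain is viable, leaves enough 26S to assay, and should respond to Nas6. Expect a milder effect than with Rpt3 or Rpt5, which seem to be the more important anchors.

Since a mild defect can be hard to see at one dose, titrate Nas6 up to about 10 µM on both Rpt2 mutants, with wild type alongside. Keep ATP and incubation time matched, since nucleotide state affects stability. Quantify doubly capped, singly capped, free regulatory particle and free core by immunoblot, because a gating defect can distort an activity stain. It's still worth doing a peptide overlay with and without 0.02% SDS, as a bigger boost in the mutant's capped bands would suggest that your clip has affected gating.

If you just need a weakened interface and it doesn't have to be Rpt2, I'd use the Rpt5 strain.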